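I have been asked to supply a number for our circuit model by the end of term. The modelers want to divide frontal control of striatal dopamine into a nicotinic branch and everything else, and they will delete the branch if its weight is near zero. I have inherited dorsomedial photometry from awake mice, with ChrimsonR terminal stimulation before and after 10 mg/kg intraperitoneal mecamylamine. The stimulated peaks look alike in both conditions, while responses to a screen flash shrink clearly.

I could enter zero today, but these recordings cannot justify it. Systemic mecamylamine can miss the nicotinic component of optogenetically driven release. The smaller flash response tells me that the dose worked on a sensory response, which does not validate it for terminal stimulation. Perhaps artificial drive overcomes a partial block, though that is untested. Peripheral effects limit a bigger dose, and I cannot count on dimmer light to help.

What I need is drug at the fiber tip. I will tell the modelers to keep the branch while I prepare mice with optofluid cannulas, so that I can illuminate, record and infuse in one spot.

On each drug day, I will make and filter 2 µg/µL mecamylamine in sterile saline and put it in a 10 µL gas-tight syringe on the pump. I will collect about 7.5 minutes of baseline with trials 30 seconds apart, using one, three or ten pulses (10 ms, 625 nm, 5.5 mW, trains at 20 Hz). Then I will pump at 0.06 µL/min for about 10 minutes, delivering 1.2 µg, and rerun the trials. The same mice need saline on separate, counterbalanced days, or I would credit rundown to the drug.

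I will take peaks within two seconds of stimulation, pooling both recordings if I z-score. For each mouse and pulse number, I will compute 100 × post-infusion peak / baseline peak and compare drug with saline. The extra loss under drug informs the weight. I expect somewhat under half of the response to survive, which would make deleting the branch a serious error.

My number will be provisional, since the recipe has limited support. NMDA receptor block could inflate it, so I will test whether evoked interneuron calcium signals persist. Nor can I label the whole remainder non-nicotinic, because incomplete block could contribute alongside muscarinic signaling and collaterals to the midbrain.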